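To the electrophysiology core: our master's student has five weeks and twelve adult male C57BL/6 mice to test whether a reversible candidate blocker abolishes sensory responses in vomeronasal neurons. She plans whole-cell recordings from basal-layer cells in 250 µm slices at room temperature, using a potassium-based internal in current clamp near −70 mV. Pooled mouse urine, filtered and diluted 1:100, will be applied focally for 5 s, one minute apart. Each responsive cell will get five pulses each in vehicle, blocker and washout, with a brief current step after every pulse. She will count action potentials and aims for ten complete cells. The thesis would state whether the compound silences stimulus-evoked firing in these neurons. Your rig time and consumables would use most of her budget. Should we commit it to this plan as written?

The most obvious threat is that responses fade during whole-cell recording and mimic block, since the blocker always follows vehicle. The design already addresses this, because rundown would not reverse on washout. A minute between pulses should allow substantial recovery from adaptation, and the five vehicle pulses will expose any remaining decline. The current steps will show whether a silent cell can still fire, separating loss of the sensory response from deterioration or gross block of spiking.

The stimulus is less well controlled. A urine pulse differs from the bath in flow and salts as well as in sensory ligands. Assuming a typical urinary potassium concentration of 200 mM, the dilution adds about 2 mM. Against an assumed 5 mM in the bath, that shifts the potassium equilibrium potential by roughly 8 mV. The membrane would move less, and cells near −70 mV will probably stay below threshold, so this is a conventional and reasonable dilution. However, these neurons have input resistances of gigaohms and can fire with a few picoamperes. Any spikes driven by salt or flow could survive a perfectly effective transduction blocker, and neither washout nor current steps would reveal their origin. Because the claim is complete silencing, this risk merits a cheap check.

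Yield is the other uncertainty. Only some basal cells respond to urine, and each must last at least fifteen minutes plus solution changes. Ten complete cells requires slightly less than one per mouse, which is plausible but depends on a response rate and patching skill that have not been stated. That argues for early review without justifying a different technique.

The core should commit to the experiment, adding a pulse of ligand-free solution matched to the diluted urine's salts and counting only cells that respond to urine above that blank. Spending should be reviewed after three mice and continued if complete recordings are accumulating. Confidence is high that completed cells will be interpretable, and moderate that ten will be obtained.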